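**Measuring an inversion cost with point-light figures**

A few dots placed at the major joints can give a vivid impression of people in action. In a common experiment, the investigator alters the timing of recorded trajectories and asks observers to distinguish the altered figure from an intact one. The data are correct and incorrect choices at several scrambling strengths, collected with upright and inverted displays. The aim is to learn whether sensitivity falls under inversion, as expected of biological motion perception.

The outcome depends chiefly on where the timing is broken. Displacing intact limbs relative to one another seems to target whole-body organization, yet yields nearly the same threshold either way up. Desynchronizing the joints within limbs roughly halves the upright threshold, and this benefit disappears upside down. Plausibly, only broken limbs stop the foil from looking human, giving observers a cue that inversion can take away.

Use the following procedure.

1. Remove the head from every figure, intact or scrambled, and retain three randomly selected limbs with three joints apiece.
2. Choose the foil's segment independently of the target's. Its duration, S, should be about 1.5 seconds, with ample recording before and after it.
3. Express strength as k = (W − S)/S, where W is the window that holds all shifted segments. Sample three offsets uniformly from −kS/2 to +kS/2.
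4. Distribute these offsets over the three joints of each limb, using the same values but a new random order for every limb. This is the decisive step, because it disrupts each limb internally while equating their mean offsets.
5. At time t, plot each joint where it was recorded at t plus its offset.
6. Discourage dot tracking by displaying half the trajectories at a time, with dots reassigned asynchronously after about 120 milliseconds.
7. Run one staircase on k per orientation, turning both alternatives over on inverted trials. Fit thresholds at 75 percent correct and calculate inverted divided by upright for each observer. The ratio should be near two.

Include a control in which each entire limb takes one of the three offsets, which equates total perturbation. Its ratio should be near one, and the schemes should agree when inverted. If they do not, suspect low-level cues or a mismatch in scrambling. Use one duration throughout and avoid brief presentations, as the control requires more than twice as much viewing time.

Support for this contrast is limited to fighting pairs drawn with limited-lifetime dots. Try both schemes first when using walkers, lone figures or continuously visible dots.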